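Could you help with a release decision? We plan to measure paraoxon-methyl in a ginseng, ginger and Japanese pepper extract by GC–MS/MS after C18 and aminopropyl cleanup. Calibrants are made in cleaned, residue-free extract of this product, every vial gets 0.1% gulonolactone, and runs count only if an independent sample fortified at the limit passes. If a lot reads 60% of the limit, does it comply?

Yes, provided that the calibrants and samples respond alike, so consider that first. Material accompanying an analyte can weaken its signal, and results come out low when the standards escape that loss. Against solvent standards, paraoxon-methyl in this preparation can read about half its true level, although oxons are expected to read high. Gulonolactone acting with the matrix may be responsible.

Your calibrants, however, contain both the extract and the protectant. Any suppression is already built into the curve, and your fortified sample verifies the result at the limit. Report the reading as it stands, without doubling it, and pass the lot for this analyte.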